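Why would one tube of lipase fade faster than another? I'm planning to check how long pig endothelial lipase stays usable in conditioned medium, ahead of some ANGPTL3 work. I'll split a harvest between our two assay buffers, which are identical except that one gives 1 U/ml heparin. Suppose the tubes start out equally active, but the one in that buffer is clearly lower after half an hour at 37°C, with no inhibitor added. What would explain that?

People usually treat heparin as harmless or protective, since it generally stabilizes lipoprotein lipase, but that assumption is unsafe for endothelial lipase. With the human enzyme in HEK 293T medium, 1 U/ml can take about 40% off the half-life at 37°C. Nobody knows why. Heparin might act on the enzyme itself, or something in the stock or medium might be responsible.

Your pig enzyme could be doing the same, so check. Read vehicle and heparin samples at 0, 15 and 30 minutes, and spike a 30-minute vehicle aliquot with heparin just before reading. A gap that widens only with incubation indicates faster decay. An instant drop suggests direct inhibition or readout interference, in which case you should equalize heparin and try another substrate.

That dose also blocks mouse ANGPTL3 from inhibiting the human enzyme, so it could both hide and mimic inhibition in your later work. Run those assays at 0.008 U/ml heparin, and compare each ANGPTL3 sample with an inhibitor-free one given identical heparin and warming time.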